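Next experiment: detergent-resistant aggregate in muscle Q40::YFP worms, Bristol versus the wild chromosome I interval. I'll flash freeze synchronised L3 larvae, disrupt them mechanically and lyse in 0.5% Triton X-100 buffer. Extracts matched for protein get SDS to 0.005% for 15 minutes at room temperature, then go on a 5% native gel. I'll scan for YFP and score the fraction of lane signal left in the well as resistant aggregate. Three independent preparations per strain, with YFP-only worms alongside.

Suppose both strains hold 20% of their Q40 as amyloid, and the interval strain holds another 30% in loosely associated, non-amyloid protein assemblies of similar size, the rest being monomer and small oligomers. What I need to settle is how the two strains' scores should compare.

I picture myself as a Q40 molecule in a loose assembly. I am frozen, shaken out of the muscle and bathed in Triton, which dissolves membranes but generally spares protein contacts. Some very fragile associations might break on dilution, but nothing so far is designed to release me.

Then the SDS arrives. At 0.005%, it is about 0.17 mM, far below the 0.1 to 2% normally used to distinguish amyloid. Triton outweighs it a hundredfold and takes much of it into mixed micelles, so I barely encounter free SDS. Fifteen minutes at room temperature leaves me attached to my neighbours, and the native gel adds no further challenge. Being as large as the amyloid, my assembly stays in the well and fluoresces. YFP-only controls would run normally and reveal none of this.

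I therefore expect roughly 20% for Bristol and close to 50% for the interval strain, falsely suggesting about 2.5 times as much resistant aggregate despite equal amyloid. To measure resistance, I would use about 2% SDS without heating, checking that YFP fluorescence survives and that well signal has plateaued across an SDS titration. Both strains should then score near 20%, and an untreated aliquot would reveal the extra loose material.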